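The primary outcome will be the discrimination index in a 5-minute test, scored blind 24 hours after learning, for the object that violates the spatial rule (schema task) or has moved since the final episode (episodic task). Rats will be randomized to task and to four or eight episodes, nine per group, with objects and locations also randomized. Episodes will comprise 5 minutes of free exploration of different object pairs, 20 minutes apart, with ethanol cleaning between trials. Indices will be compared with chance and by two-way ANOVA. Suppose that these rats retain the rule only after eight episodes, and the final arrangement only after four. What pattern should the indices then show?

Let's start with what the index relies on. Object-place testing was developed in adult rodents, which spontaneously investigate whatever departs from their remembered arrangement. It needs animals that explore, can use the spatial cues and prefer the mismatch. We have rats freely exploring objects, and nothing suggests very young or stressed animals that might favour familiarity. A rule violation is a less literal mismatch than a moved object, but a rat that retains the rule has an expectation to violate, so we should get the same direction of preference.

Now, rats choose how long they explore, so could unequal sampling create the group differences? It would have to differ systematically between groups, and by enough to reverse the effect of episode number between tasks. Randomizing rats, objects and locations makes individual keenness and object appeal mainly noise, while the index adjusts for total exploration at test. Interest could wane by the eighth episode and weaken encoding of the final arrangement, but fresh objects each time should limit that. Learning-phase exploration times will show whether it happened. Even then, it would bear on why the memory was lost, without changing the index we predict from that loss.

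So we expect a crossover. Let's define the index as time at the rule-violating or moved object minus time at the other, divided by their sum, which puts chance at zero. In the schema task, it should be positive after eight episodes and near zero after four. In the episodic task, it should be positive after four and near zero after eight. The key ANOVA result is the interaction between task and episode number, and both main effects may be small or absent because the opposing trends cancel. The comparisons with chance should then pick out the eight-episode schema group and the four-episode episodic group as showing memory.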